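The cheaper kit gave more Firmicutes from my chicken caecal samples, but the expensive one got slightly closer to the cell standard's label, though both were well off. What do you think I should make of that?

I wouldn't call either kit the winner yet. A slight edge means little when both are well off the standard, and extra Firmicutes could reflect better lysis of tough cells or poorer recovery of Gram-negatives. Chicken caeca are often rich in Firmicutes anyway, so those samples can't tell you which is right.

The shared error is more informative. Check that you're using the label's 16S-adjusted values, if this is amplicon data, then see which organisms are low. If they're mostly Gram-positives, both protocols probably need harder lysis. Try 0.1 mm beads for three 60 second bursts at about 6 m/s, cooling in between. If instead one genus is far too high with both kits, the standard itself may be responsible, as can happen with Bacillus in ATCC's 20-strain cell mix.

I'd do one more comparison with that beating, using the standard, another supplier's cell standard and three or four well-mixed caecal samples in duplicate, plus a blank for each kit. Include the matching DNA standard. If that's also off, look at PCR and analysis. If both kits badly distort one cell standard in the same way but recover the other, rank them only on the one they recover.

If the kits then differ by little more than duplicates do, or much less than birds do, buy the cheaper one and use it throughout. The expensive one earns its price if it is consistently more accurate or removes inhibitors better. You can check that by qPCR, where a tenfold dilution should come up about 3.3 cycles later, and a clearly smaller gap suggests inhibition.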